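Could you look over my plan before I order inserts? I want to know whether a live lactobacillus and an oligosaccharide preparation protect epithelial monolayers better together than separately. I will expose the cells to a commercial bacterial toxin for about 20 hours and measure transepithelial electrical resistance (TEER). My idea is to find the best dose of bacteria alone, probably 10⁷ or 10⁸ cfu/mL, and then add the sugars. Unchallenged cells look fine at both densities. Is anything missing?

The main change I would make is to center the experiment near 10⁵ cfu/mL and titrate the combination with toxin present. Synergy can be strongest at a low inoculum and gone above 10⁷. Bacteria alone may protect only weakly, and do so best at around a hundred times the dose the combination needs. Your healthy unchallenged cells do not settle the matter either, as too many bacteria may lower TEER only once toxin arrives.

**Prepare.** Wash off the MRS broth, since it can protect on its own. Set aside 20% MRS as your positive reference. Adjust each toxin batch so that about 20% of baseline TEER remains at readout. Find an oligosaccharide concentration that alone gives less than 10% protection.

**Treat.** Read baseline TEER, then add 10³, 10⁴, 10⁵, 10⁶, 10⁷ or 10⁸ cfu/mL, each with and without oligosaccharides. Include oligosaccharides alone and toxin alone. Let the bacteria touch the monolayer, and add toxin two hours later.

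**Calculate.** For each insert, R is final TEER divided by baseline. Using only challenged wells, percent protection is 100 × (R_test − R_toxin)/(R_reference − R_toxin). At each inoculum, subtract both separate protections from the combined protection. Take the dose with the largest excess, widen the series if it sits at either end, and repeat on another day.

**Verify.** Measure final bacterial counts, pH and cell viability. Growth alone does not establish protection. Expect working cultures to fall to around pH 5, and resist adding buffer, which might interfere. To test whether acid, dead cells or an ordinary sugar would suffice, run pH-matched lactic acid medium, killed bacteria plus oligosaccharides, and live bacteria plus lactose.

Support for this starting dose is narrow, and some organisms and sugars do not work at it. Trust your own titration, and redo it if you change the toxin or shorten the exposure.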